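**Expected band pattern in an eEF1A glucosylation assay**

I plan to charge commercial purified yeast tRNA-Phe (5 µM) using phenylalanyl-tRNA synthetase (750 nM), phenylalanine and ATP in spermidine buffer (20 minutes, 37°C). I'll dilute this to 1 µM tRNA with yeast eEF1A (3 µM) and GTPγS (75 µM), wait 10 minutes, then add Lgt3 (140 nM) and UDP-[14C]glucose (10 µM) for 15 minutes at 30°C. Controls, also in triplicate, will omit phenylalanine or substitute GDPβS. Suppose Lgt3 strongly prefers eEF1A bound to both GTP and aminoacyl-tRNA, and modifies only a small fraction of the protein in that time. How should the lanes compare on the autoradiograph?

After dilution you have at most 1 µM Phe-tRNA for 3 µM eEF1A, so no more than a third of the protein can form the preferred ternary complex. Could that flatten the difference between lanes? It would if Lgt3 exhausted the complex while background labelling kept accumulating, but only a small fraction of the protein is modified here. Band intensity should therefore roughly follow reaction rate, and even a few hundred nanomolar of a strongly preferred substrate will give clear contrast.

The complete reaction should show a strong band at about 50 kDa, corresponding to glucosylated eEF1A. Without phenylalanine, the tRNA stays uncharged and binds eEF1A poorly, so that band should be much fainter. With GDPβS, charged tRNA is present, but eEF1A stays in its GDP-type state and forms little ternary complex, again giving a faint band.

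Expect this pattern in all three replicates, with equal eEF1A on the protein stain. The controls need not be blank, since free eEF1A can still be modified slowly, and they may differ slightly from each other.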